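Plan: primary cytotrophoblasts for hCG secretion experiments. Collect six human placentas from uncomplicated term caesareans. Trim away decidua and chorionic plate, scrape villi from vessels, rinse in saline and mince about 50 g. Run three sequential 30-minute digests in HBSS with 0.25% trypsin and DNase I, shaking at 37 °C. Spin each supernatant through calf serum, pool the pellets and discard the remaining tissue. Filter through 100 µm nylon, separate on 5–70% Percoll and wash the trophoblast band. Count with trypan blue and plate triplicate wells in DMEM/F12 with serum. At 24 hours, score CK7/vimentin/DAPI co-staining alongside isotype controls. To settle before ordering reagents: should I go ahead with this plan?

A cytotrophoblast starts this procedure beneath the syncytium, so I first wonder whether it will be released, and whether it will survive once free. Early digestion mostly strips the syncytial covering, and later rounds reach the cells below. Some will remain in the discarded tissue, but three digests of 50 g should supply far more than triplicate wells require.

Ninety minutes in trypsin sounds harsh, yet a released cell leaves with its own supernatant after roughly half an hour at most. Spinning through serum then inhibits the enzyme. DNase limits trapping in released DNA, and single cells pass easily through 100 µm mesh. Percoll removes most red cells and debris, while trypan blue will reveal gross damage. I see no step likely to destroy or discard most of the desired population.

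Pooling the first digest does bring along syncytial fragments, which can carry both CK7 and hCG. However, the gradient and washes deplete them, they generally attach poorly, and DAPI helps distinguish anuclear or multinucleated material from mononuclear cells. Some carryover could contribute to the earliest hCG readings, but it should fade as secretion from the cultured cells rises. Vimentin will flag fibroblasts and most other nontrophoblast contaminants.

Once plated in serum, will the cells still be cytotrophoblasts when scored? Term cells barely divide, and they aggregate and fuse over roughly two to four days. At 24 hours, most should be attached and still mononuclear, making this a sensible time to assess purity. Their later differentiation is what drives substantial hCG output, so it serves the intended experiments. Using uncomplicated caesarean deliveries also limits the stress the tissue experiences before isolation.

I would go ahead as planned. I am fairly confident that the risks of overdigestion, contamination and premature fusion are adequately handled by the existing steps and the 24-hour staining.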